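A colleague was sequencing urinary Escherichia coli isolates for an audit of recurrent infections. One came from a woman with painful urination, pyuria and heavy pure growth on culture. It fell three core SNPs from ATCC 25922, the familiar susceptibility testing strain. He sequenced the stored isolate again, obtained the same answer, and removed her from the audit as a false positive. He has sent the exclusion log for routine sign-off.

The exclusion needs more evidence, so restore her as a provisional case. A control strain can have descendants outside laboratories whose core genomes are indistinguishable from the stock. This happens with Salmonella Typhimurium ATCC 14028, but evidence for other strains is thin, and it should not be assumed for this E. coli.

Check that first. Find the isolate's closest public genomes, review their sources, dates and places, and ask submitters whether they are real specimens or deposited controls. Recovery by independent laboratories that do not use ATCC 25922 would support circulation.

Then read the local bench records. Manual handling of the control alongside her culture would make contamination or a swap more plausible. Compare whole assemblies for engineered markers, which indicate laboratory origin, or newly acquired natural plasmids and prophages, which may suggest time elsewhere. Their absence decides nothing. Ask about her laboratory, household, food and animal exposures.

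The second sequencing run only confirmed what was in the stored tube. Reculture the original urine if it remains, or preferably test a fresh specimen independently, allowing for any antibiotics taken. Meanwhile, log the source as unresolved.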